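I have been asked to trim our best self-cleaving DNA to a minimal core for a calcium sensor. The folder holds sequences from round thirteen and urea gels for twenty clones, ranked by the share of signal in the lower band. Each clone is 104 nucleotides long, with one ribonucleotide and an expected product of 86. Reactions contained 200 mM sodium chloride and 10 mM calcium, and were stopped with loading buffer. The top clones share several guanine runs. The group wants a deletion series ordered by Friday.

Before I design deletions, I need to know that the ranking measures cutting. These samples took their salt into the urea, where guanine-rich strands can fold tightly and run ahead of their true length. If that made the lower band, my deletions would map the smallest piece that folds, and the sensor would never release a fragment. Calcium dependence would not reassure me, since metal ions can support folding too.

First I will repeat the reactions with a different workup.

1. I will quench with EDTA at twice the calcium, which also protects the RNA linkage during heating.
2. Because EDTA leaves sodium free, I will ethanol-precipitate and wash the pellets with 70% ethanol.
3. I will dissolve them in 7 M urea loading buffer with EDTA and no added salt.
4. Once the gel is ready, I will heat at 90 °C for five minutes and load each tube straight from the block. With any salt left, a few minutes in a rack could allow refolding.

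Then I want direct evidence of a broken strand. I will label the leading clones with different dyes on either side of the ribonucleotide. Cutting should put the dyes in separate fragments of 86 and 18, whereas folding keeps them together. I will also elute a lower band made the old way, heat it without salt, and rerun it immediately beside markers. A return to 104 means it was intact. Finally, I will put an all-DNA version through the old workup, where any lower band cannot be RNA cleavage.

The guanine runs prove nothing alone, because real catalysts can have them and the frequency of this artifact is unknown. I will order deletions only for clones that give two fragments. If folders dominate, I will propose restarting from an early pool with the corrected workup.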